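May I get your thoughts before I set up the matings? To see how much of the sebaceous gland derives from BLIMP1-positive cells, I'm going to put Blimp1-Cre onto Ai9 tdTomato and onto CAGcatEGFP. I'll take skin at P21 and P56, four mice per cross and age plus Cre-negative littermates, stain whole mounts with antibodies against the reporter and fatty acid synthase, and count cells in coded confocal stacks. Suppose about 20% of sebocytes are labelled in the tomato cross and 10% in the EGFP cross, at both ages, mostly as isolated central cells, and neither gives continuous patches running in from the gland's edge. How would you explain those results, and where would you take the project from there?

Constitutive Cre marks cells currently expressing Blimp1 as well as their descendants. Sebocytes arise peripherally and mature inwards, so labelled progenitors should produce connected patches from the edge. Isolated central cells instead fit expression during terminal differentiation, shortly before the cells disintegrate.

Could silent reporters hide those patches? Both use CAG-driven expression, and visible sebocytes show that both can work in this lineage. Mosaic silencing could lower the EGFP count, but is unlikely to erase peripheral patches in Rosa26-targeted Ai9 too. Lipid and fixation can hinder antibody penetration, but that would preferentially hide central cells, opposite to this pattern.

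Cre also acts in the germline here, so breeding from Cre-positive reporter carriers could transmit an already recombined allele. Keeping Cre and reporter in separate parents, preferably with paternal Cre, avoids this.

The likeliest explanation is that BLIMP1 marks differentiating sebocytes rather than a major progenitor pool. The twofold difference probably reflects easier recombination and detection of Ai9 within a short window, so neither percentage measures progenitor contribution. Next, co-stain for BLIMP1 and Ki67, confirm gland-wide expression from fully recombined reporters, and use an inducible Blimp1 pulse-chase. Labelled cells should disappear without expanding, while basal-cell tracing should give persistent clones.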